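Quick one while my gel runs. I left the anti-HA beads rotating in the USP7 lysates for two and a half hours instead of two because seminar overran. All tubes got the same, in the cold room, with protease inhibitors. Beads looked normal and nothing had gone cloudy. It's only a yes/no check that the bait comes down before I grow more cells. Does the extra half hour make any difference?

No, the extra half hour makes no practical difference. Anti-HA incubations routinely run from one hour to overnight, and yours were cold, had protease inhibitors and were all treated alike.

Wash and elute as usual, and run some input and unbound fraction beside the eluate if you have them, to see how well the beads captured the bait. Full-length USP7 runs at about 130 kDa. If that band is in the eluate, go ahead and grow your cells.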